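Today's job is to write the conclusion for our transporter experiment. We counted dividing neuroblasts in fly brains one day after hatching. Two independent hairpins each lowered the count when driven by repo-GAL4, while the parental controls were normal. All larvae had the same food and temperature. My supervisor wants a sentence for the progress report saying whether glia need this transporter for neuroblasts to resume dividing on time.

A hurried conclusion can credit the wrong glial subtype when it relies on a driver's reputation. At this age, for instance, the "subperineurial" moody-GAL4 also reaches many neuropil glia in the brain, so a subtype claim requires counting the labeled cells first.

Our driver, however, is the pan-glial repo-GAL4, and the question concerns glia as a whole. Dividing the labeled cells into subtypes would not change my answer. The usual controls are in place, so I will write, "The transporter is required in glia for timely neuroblast reactivation."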